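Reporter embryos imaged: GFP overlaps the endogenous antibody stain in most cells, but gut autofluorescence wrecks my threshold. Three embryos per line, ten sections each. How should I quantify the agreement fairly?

Score cells instead of overlapping pixels, and set your thresholds from negative controls, separately for gut and other tissues. Your question is whether the same cells express both, and pixel correlations are easily inflated by autofluorescence appearing in both channels.

Segment cells using DAPI or a membrane stain, expanding nuclear outlines slightly if the signal is cytoplasmic. Define anatomical regions without looking at GFP, exclude the gut lumen, and measure each cell's background-subtracted mean intensity in both channels. For GFP, use stage-matched non-transgenic embryos processed and imaged identically, with a cutoff around the 99th percentile for each tissue. Do the same for the antibody using a no-primary control, or a knockout if you have one. Fix these rules before comparing lines.

Report both the fraction of antibody-positive cells that are GFP-positive, which shows coverage, and the fraction of GFP-positive cells that are antibody-positive, which shows specificity. Avoid overall percentage agreement, since double-negative cells dominate it. Pool the ten sections within each embryo, making sure no cell is counted twice, so that n is three per line. Plot all three values with their mean and give the cell counts, keeping comparisons between lines descriptive. Check a few sections by blinded manual scoring, and show that moving the cutoffs by about 20% doesn't change the conclusion.

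If you captured a spare channel, use it to flag autofluorescence, which is usually spectrally broad. If gut signal still can't be separated from background, report that region as unscorable and give the results for the rest. Should the gut matter biologically, stain spare sections with anti-GFP and a far-red secondary, or reimage with spectral unmixing.

Look at where the mismatches fall before calling them ectopic. GFP often outlasts the endogenous protein and can lag at onset, whereas a discrepancy confined to one line suggests an integration effect.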